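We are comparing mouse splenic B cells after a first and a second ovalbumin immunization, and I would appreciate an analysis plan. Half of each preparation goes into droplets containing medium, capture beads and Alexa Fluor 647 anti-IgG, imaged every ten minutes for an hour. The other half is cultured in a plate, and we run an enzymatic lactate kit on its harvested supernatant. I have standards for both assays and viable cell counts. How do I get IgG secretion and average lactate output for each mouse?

You can use the standard analysis for both. Pairing these assays causes trouble when live B cells, lactate reagents and Alexa Fluor 647 share a compartment, where the dye can be destroyed and IgG becomes unreadable. Your kit only meets harvested supernatant and never enters the droplets, so that interaction cannot occur and needs no extra qualification runs.

Select droplets containing one cell and apply your usual focus and tracking checks. Calculate the bead-to-droplet ratio in each frame, convert it to IgG using your calibration and droplet volume, and fit amount against time within the calibrated range. Set the detection limit from empty droplets. For each mouse, report the fraction of cells secreting and the distribution of their rates.

For lactate, subtract the medium blank and read the concentration from the standard curve, allowing for dilution. Multiply by culture volume, then divide by viable cell number and incubation time.

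Compare the immunizations with mice as your replicates. The lactate figure is a population average, so relate it to secretion mouse by mouse.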